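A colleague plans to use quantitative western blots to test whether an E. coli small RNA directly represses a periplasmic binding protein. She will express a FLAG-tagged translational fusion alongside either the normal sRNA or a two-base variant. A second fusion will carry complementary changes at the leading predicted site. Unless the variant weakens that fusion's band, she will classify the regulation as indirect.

That classification would be premature. One repair can fail despite direct pairing when the same sRNA bases match two sites. This is established only for one overexpressed OxyS mutant with nusG reporters, but is cheap to check here.

After a failed rescue, she should confirm that the variant accumulates and seek another nearby match to the mutated segment. She should compensate the sites separately and together, normalising each fusion to its own empty-vector lane. If any altered fusion responds only to the variant, and the original only to normal sRNA, she should accept direct pairing.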